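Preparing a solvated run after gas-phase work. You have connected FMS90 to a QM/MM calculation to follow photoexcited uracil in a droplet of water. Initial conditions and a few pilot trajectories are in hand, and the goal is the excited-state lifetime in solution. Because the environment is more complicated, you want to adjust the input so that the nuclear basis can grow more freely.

Enlarge the basis by lowering the coupling threshold, csthresh, and leave the overlap threshold, omax, between 0.4 and 0.6.

Raising omax looks permissive, but FMS90 uses it twice, whatever supplies the energies. A child's absolute overlap with its parent must exceed omax at the spawning point. After back-propagation to the start of spawning mode, its overlap with each existing function must be below omax. Useful children can fail the first test near 0.9 and the second near 0.1. The resulting slow decay is easily mistaken for a solvent effect, and norm and energy checks will not expose it.

1. Plot coupling magnitudes from low-threshold solvated pilots, and place csthresh at the onset of the peaks. This setting can matter more than omax.
2. Keep poptospawn at 0.01 or less, and retain the standard Gaussian widths.
3. Repeat identical initial conditions with omax at 0.4 and 0.6, since this empirical range has had limited testing.
4. If populations differ, count accepted spawns and determine which test refused the rest.

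Agreement demonstrates stability, but does not establish accuracy.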